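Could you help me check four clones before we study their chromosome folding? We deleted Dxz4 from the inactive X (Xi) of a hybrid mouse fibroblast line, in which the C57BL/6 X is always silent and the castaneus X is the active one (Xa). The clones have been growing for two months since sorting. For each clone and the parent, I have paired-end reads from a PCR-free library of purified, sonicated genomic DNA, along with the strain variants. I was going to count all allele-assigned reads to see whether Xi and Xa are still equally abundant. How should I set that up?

Your libraries were made from purified genomic DNA, so the counts do not depend on how the chromosomes were folded. Counting all allele-assigned reads is the right approach.

Folding becomes a concern when Hi-C reads are used as coverage. There, pairs within a chromosome can inflate the Xi count, sometimes more in edited clones than in their parent, so only pairs joining different chromosomes should be counted. Your preparation has no proximity ligation and records no contacts, so you can proceed as usual.

1. Align each library with a variant-aware method or to a reference masked at the strain variants. Remove duplicates and require a mapping quality of at least 30.
2. Assign each fragment to a strain using the variants it covers. Count it once, and discard it if its mates disagree.
3. For every chromosome, total the C57BL/6 fragments, B, and the castaneus fragments, C.
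4. Inspect B/C for each autosome and leave clear outliers out of the baseline. Do this for the parent too, since cultured fibroblasts are often aneuploid.
5. Calculate Xi/Xa = [B(X)/C(X)] / [ΣB/ΣC], summing over the retained autosomes. This corrects the general mapping preference for one strain.
6. Normalize each autosome in the same way, and judge the X against their spread. Expect about 1 for equal abundance, 2 for an extra Xi, 0.5 for an extra Xa and 0 for Xi loss. Intermediate values suggest a mixed population.
7. Plot the ratio in windows along the X to catch partial gains or losses, ignoring the interval you deleted. Compare each clone with the parent to see which changes are new.

A ratio cannot separate one copy of each X from two of each, so add a karyotype or X-paint FISH if you need absolute numbers. Xist RNA FISH will let you check that inactivation has been maintained.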